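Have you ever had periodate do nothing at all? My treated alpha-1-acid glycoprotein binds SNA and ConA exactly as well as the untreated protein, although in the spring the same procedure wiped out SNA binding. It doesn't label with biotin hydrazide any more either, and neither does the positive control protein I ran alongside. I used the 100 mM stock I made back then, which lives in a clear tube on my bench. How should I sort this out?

Your periodate stock has almost certainly gone off. It decomposes in solution, especially in light, and months in a clear tube is plenty. Unchanged SNA binding and failed hydrazide labelling of two proteins both point to no oxidation taking place.

Make a fresh 100 mM stock from solid sodium metaperiodate, at 21.4 mg/mL in water, wrap it in foil and use it that day. Repeat your spring procedure, or for sialic acids use 1 to 2 mM in 100 mM sodium acetate, pH 5.5, for 30 minutes on ice in the dark. Desalt, then label with 2 to 5 mM biotin hydrazide for two hours at room temperature. If you reduce with borohydride for the lectin assays, take the hydrazide aliquot first, because reduction removes the aldehydes it needs.

Run fresh stock, old stock and no periodate side by side on both proteins. Fresh stock should abolish SNA binding and restore labelling. Don't judge it by ConA, since mild oxidation largely spares mannose. Losing that signal usually takes 10 to 20 mM for an hour or more at room temperature.

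If fresh stock also fails, look for something consuming it, such as glycerol, sugars or Tris in the samples or a shared buffer. Desalt the proteins into fresh acetate, and rinse any spin concentrators first, as their membranes often carry glycerol. If that doesn't help, buy new solid. If SNA binding disappears but labelling still fails, replace the biotin hydrazide and check your streptavidin with a known biotinylated protein.

Repeat anything treated with the old stock since it last demonstrably worked, particularly experiments where you concluded that binding was periodate-resistant. Keeping a few dry, preweighed portions in amber tubes makes it easy to prepare fresh each time.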